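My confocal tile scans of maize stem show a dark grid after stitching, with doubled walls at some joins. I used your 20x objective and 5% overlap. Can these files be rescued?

Probably, provided you saved the individual tiles. The grid usually comes from signal falling off towards each tile's edges, and the doubled walls from misregistration, since 5% overlap gives the software little to match across large, empty maize cells.

Correct the shading first, working on copies. In Fiji, run the BaSiC plugin on the tiles, one channel at a time, pooling scans taken with identical settings. Alternatively, image a uniform fluorescent slide with the same objective, zoom and pinhole, and divide each tile by that image, normalised to its mean.

Then use Grid/Collection stitching, starting from the stage coordinates, with compute overlap, subpixel accuracy and linear blending selected. Register on your clearest wall channel, and test a troublesome 3 by 3 patch first. If walls align at one end of a join but double at the other, suspect scan rotation or lens distortion and try affine refinement in BigStitcher. If neighbouring tiles caught different focal planes, projections may help, provided you collected stacks.

With only the fused image, you can soften the grid but cannot reliably undo the doubling, so measure away from the joins or rescan. For new scans, use 10 to 15% overlap and a zoom of about 1.3 to 1.5 to crop off the dim edges, and have the scan rotation checked against the stage.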